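A hasty observer would credit the drug jasplakinolide with protecting a starved nerve fibre's whole spectrin scaffold, since the stained parts look orderly. But some stretches lose their spectrin, for unknown reasons, and never get scored.

Someone counting inner ear hair cells after high-dose cisplatin could err just as badly. Their identifying protein fades, probably because synthesis stalls, and surviving cells are recorded as dead. The mechanisms need not match: both observers let a changeable stain decide what exists.

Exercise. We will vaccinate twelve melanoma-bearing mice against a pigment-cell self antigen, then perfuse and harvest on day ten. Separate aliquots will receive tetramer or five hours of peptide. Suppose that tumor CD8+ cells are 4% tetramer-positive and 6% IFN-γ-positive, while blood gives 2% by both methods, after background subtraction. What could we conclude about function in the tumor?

Solution. The tetramer-negative responders resemble the bare stretches and faded hair cells, being present but unrecognised. Dividing six by four gives an impossible 150% functional, and might suggest that tumors invigorate T cells. In this system, tetramer detection can fail more than IFN-γ production does. Stable staining probably demands more receptor density or affinity than hours of plentiful peptide do, and even a feeble producer scores positive.

We could infer tumor-specific undercounting, but no functional fraction. Report relative detection, four divided by six, without treating 6% as the true total. To assess function, run tenfold peptide dilutions, scale each curve to its own top-dose plateau, and compare with spleen. Also measure IFN-γ intensity and CD107a exposure among responders. Expect tumor cells to need more peptide, make less cytokine each and degranulate less.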